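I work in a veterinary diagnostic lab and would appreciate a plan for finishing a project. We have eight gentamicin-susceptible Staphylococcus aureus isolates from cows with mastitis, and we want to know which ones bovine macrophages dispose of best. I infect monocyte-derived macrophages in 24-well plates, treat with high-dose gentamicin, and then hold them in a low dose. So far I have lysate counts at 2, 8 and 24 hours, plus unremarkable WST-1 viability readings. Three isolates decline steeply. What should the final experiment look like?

Design it to count the staphylococci that come out of the cells as well as those that stay in. At present, anything that gets out alive is exposed to gentamicin, and its death is credited to the macrophage. Losing even a few percent an hour this way can cut a count by half or more over a day. WST-1 averages across the well and can stay normal while scattered cells die and spill their contents.

1. Seed baseline wells and a separate set for every harvest. After the high dose, wash and lyse the baseline set, and plate it for the starting count, L0. Hold the rest in low-dose gentamicin.
2. Pilot the collection period for all eight isolates. Incubate drug-free supernatant, cleared of macrophages, and plate samples every 20 to 30 minutes. Watching for division microscopically in the same medium also works, but optical density is too insensitive. How soon released bacteria resume growth is uncertain, so use two hours only if they do not multiply in that time. Otherwise shorten it, checking that you still recover colonies.
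3. Start that period before each harvest by washing at least twice and adding antibiotic-free medium. Culture the last wash to detect leftover extracellular bacteria. Do not extend the period overnight.
4. When it ends, collect the entire supernatant without washing first. Concentrate it by centrifugation if needed, and plate it for the released count per well, S.
5. Lyse the same monolayer and plate it for the intracellular count, L.
6. Tabulate retention as L/L0, release fraction as S/(S+L), and total viable recovery as (S+L)/L0. Order the isolates by retention, with release beside it.

If your three declining isolates release little, clearance is a reasonable reading. If they release a lot, this assay cannot label them poor survivors, even if including S leaves the order intact, because earlier escapees are already dead. You will need several collection periods to estimate that loss, and ideally live imaging to distinguish expulsion from infected cells lifting off. Should release prove uniformly low throughout, keep your original ranking.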